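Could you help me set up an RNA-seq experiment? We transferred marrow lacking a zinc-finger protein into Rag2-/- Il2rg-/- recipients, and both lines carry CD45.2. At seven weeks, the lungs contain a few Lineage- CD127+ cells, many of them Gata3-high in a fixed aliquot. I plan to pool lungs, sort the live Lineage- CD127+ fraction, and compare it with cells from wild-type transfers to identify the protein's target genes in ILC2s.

Establish whose cells you would be sequencing first. These recipients can harbor immature Lineage- CD127+ lung cells of their own, including Gata3-high ones, so your "target genes" might reflect differences between host and donor. Reports vary between labs, so stain untransplanted, equally conditioned mice from your colony. The host cells lack ST2 and CD25. Add both antibodies and sort only double-positive cells, using a gate that those controls leave essentially empty. If mutant recipients also leave it empty, postpone sequencing and genotype the sorted marker-negative cells.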